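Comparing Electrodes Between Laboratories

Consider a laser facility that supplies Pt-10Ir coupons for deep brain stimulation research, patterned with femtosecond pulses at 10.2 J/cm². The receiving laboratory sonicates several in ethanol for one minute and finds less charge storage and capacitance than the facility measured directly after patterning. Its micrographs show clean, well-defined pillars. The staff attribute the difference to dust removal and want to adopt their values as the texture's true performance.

The telling detail is the pairing of high-fluence pillars with ultrasound. Besides dust, that short wash can remove as much as 5–10 µm of a feature and leave a plausible-looking landscape. Part of the decline may therefore be lost texture.

Take unwashed coupons, map several sites by SEM, and treat at least three with a gentle CO₂-snow jet and three in the bath. Relocate the sites, measure what is missing, and repeat the electrochemistry. Expect snow to stabilize about equally well and retain more performance, while still chipping off pieces up to 2–4 µm. The evidence is sparse, which makes this direct check worthwhile.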